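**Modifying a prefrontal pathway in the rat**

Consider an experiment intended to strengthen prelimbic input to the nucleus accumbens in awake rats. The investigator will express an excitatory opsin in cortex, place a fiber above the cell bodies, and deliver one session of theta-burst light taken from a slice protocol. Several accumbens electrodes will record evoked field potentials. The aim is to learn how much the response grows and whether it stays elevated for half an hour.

Success in slices does not guarantee success in an awake animal. In awake mice, orbitofrontal stimulation with 400 theta-burst pulses in 50 Hz bursts, or with 15 minutes at 5 Hz, leaves dorsomedial striatal responses near control levels, for reasons that remain unclear. Yet results differ between laboratories. With terminal stimulation and another opsin, theta-burst using 100 Hz bursts potentiates thalamus-to-cingulate responses in awake mice. Failure in the rat is therefore a possibility to test before committing to the full experiment.

1. Assign rats to induction or to a time-matched group receiving only test pulses. This comparison matters most, since a before-and-after measurement alone cannot separate induction from drift.
2. Find a light power that evokes reliable responses. The mouse settings for Chronos are 15 ms pulses at 0.2 Hz and 8–30 mW, which may need adjusting.
3. Record for 30 minutes, deliver the intended protocol, and record for another 30 minutes with identical test pulses.
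4. Average the electrodes within each rat and calculate its percentage change as 100 × (after − before) / before.
5. Subtract the mean control change from the mean induction change, and obtain a confidence interval with rats as the replicates.

A wide interval means that more animals are needed. A narrow interval around zero means that the protocol does little here. In that case, confirm with a positive control that the response can change, then vary dose, pattern or site. Stronger or terminal stimulation is worth trying, though neither is a proven rescue. Sustained 60 Hz is a poor substitute when the goal is strengthening, as it strongly depresses the mouse orbitofrontal response.

The comparison establishes whether the response changes and leaves the mechanism open. Adopt the theta-burst protocol if the increase over controls is clear and lasts through the half hour.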